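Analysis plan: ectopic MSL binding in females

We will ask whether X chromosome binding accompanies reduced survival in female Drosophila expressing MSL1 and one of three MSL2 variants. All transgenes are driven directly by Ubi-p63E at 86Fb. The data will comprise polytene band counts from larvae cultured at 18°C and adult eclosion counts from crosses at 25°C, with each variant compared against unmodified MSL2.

Such paired datasets arise because cool rearing improves spreads while routine crosses run warmer. Identical genotypes may then differ in dose, since Ubi-p63E can deliver more protein at 18°C, in contrast to GAL4/UAS. Support comes from a single genotype, so we will measure the difference ourselves. Female larval glands from independent cultures at each temperature will be blotted for both proteins, and we will report the 18°C/25°C ratio of loading-normalized signals. Band counts will be repeated at 25°C, and only temperature-matched data will be used to relate binding to survival.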